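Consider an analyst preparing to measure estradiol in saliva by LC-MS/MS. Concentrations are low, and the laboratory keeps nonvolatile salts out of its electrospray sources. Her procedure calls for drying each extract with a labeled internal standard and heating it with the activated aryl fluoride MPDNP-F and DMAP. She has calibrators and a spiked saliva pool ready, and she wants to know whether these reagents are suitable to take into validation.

The base must be judged against the tagging reagent. DMAP is a poor replacement for carbonate buffer when estradiol reacts with a sulfonyl chloride, costing about a third of the product with dansyl chloride and over half with pyridine-3-sulfonyl chloride. Those reactions call for quinuclidine in acetonitrile. This analyst, however, is using an activated aryl fluoride whose reaction with estradiol DMAP does promote. She should keep her reagents and validate as usual, running the calibrators and spiked pool to establish accuracy, precision and the quantification limit in saliva.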